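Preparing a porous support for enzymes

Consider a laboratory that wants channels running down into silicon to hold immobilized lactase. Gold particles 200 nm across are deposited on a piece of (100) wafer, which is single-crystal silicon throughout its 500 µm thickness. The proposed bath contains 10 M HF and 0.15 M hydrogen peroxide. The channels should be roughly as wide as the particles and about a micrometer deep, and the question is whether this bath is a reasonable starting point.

It is, and the ordinary composition rule applies. Calculate ρ = [HF]/([HF] + [H2O2]) from the molar concentrations. Here ρ = 10/10.15, or about 0.985, above the value of 0.7 beyond which straight pores are generally expected.

That rule becomes unreliable when the silicon is a film only some 12–18 nm thick on buried oxide. There, a similar peroxide concentration can drive large particles sideways to form long slits, most likely because the oxide obstructs downward etching. Such films need roughly 20 mM peroxide in concentrated HF. The present substrate, however, is silicon all the way through, and the particles will meet no barrier at the intended depth. There is no reason to adopt the thin-film recipe.

Prepare the proposed bath fresh and observe full HF precautions, since skin contact can be fatal. Etch a spare piece for a recorded time, rinse it, cleave it and examine the cross section by SEM. Confirm the direction and width of the channels, then adjust the time to reach the required depth.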